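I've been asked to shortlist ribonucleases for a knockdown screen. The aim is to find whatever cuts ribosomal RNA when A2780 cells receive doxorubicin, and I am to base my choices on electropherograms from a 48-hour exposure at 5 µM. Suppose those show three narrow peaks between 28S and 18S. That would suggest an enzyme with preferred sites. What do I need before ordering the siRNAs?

The whole shortlist would rest on the shape of those peaks, so I first need a Mycoplasma result. Infected A2780 cells respond to doxorubicin with a few discrete rRNA fragments, while clean ones give a diffuse spread. Nobody knows how infection does this, so the peaks cannot point me to a particular enzyme. I could spend an entire screen chasing contamination.

I'll sample the very culture that supplies the RNA and run a Mycoplasma PCR with positive and negative controls. Intact RNA from untreated cells won't substitute, because it doesn't rule out infection.

The screen's readout must also capture the smear, since that is the drug's real effect. I'll add up all abnormal area, diffuse signal included, divide by the combined 28S and 18S areas, and normalize to matched controls.

If the PCR is negative and the narrow peaks depend on treatment, I'll shortlist site-selective nucleases. If it is positive, I'll hold the order, repeat the exposure in never-infected cells, and design the screen around their response.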